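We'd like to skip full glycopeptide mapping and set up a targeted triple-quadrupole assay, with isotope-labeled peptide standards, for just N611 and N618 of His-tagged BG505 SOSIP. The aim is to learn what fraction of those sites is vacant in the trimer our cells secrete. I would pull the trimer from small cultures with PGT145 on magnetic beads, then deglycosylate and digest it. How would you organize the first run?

Add a second purification, because peptide standards only quantify what the beads deliver. Although both sites are far from its epitope, PGT145 capture gives over 20% higher occupancy there than tag capture with size exclusion. Whatever produces that gap, beads alone can't settle vacancy in all secreted trimer, and I wouldn't assume the tag route is the right one either. Divide one supernatant between the beads and Ni-NTA plus size exclusion, and compare each site. If a difference holds in a second harvest, report both vacancy figures, naming their routes.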